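A control that omits an entire treatment cannot separate its active ingredient from the burden of applying it.

Overproducing a protein in fly clock cells can shift activity between day and night. Unrelated proteins can do so too, possibly by straining protein upkeep, so controls that overproduce nothing make the shift look specific.

Plant stem pieces shaken with a division-blocking drug yield shoots with doubled chromosomes. Some can arise from shaking in solvent-containing medium alone, perhaps through stress, so counting them all flatters the drug.

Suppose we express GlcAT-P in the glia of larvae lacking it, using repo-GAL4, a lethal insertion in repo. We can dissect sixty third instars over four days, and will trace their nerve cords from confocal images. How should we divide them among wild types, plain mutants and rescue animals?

Again the baseline lacks the means of application, whose effects will merge with the treatment's.

| Case | Ingredient | Accompaniment |
|---|---|---|
| Clock | Particular protein | Expression load |
| Shoots | Drug | Solvent and shaking |
| Cord | GlcAT-P | Driver insertion |

Here the bias happens to conceal an effect. One repo-GAL4 copy can extend the elongated mutant cord by nearly half, probably by lowering repo dosage. Real rescue could look like none, whatever the sample size.

Change the groups before dividing. Take fifteen each of wild types, plain mutants, driver-only mutants and rescue animals, spreading every genotype across all days. Use one driver chromosome throughout, and estimate rescue as the driver-only mean minus the rescue mean.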